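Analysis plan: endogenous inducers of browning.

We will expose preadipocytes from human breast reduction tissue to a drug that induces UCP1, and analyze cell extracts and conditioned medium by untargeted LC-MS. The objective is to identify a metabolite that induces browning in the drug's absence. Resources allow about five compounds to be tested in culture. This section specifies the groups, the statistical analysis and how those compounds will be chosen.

Selection will depend on whether a change is specific to the browning drug, and decreases will have the same standing as increases. In cultured human preadipocytes, a metabolite can fall within treated cells, rise in their medium, and reproduce browning when added. Selecting only intracellular increases would exclude such a compound.

1. Comparator. We will choose a related drug, preferably with the same known target, and confirm that it does not brown these cells. This extra group can reduce more than a dozen candidates to one or a few. Evidence that specificity picks out activity rests on a single metabolite in one preadipocyte strain, so it will set the testing order for our drug and donors.

2. Sampling. Cells and medium will be collected at baseline and after 24 hours of vehicle, active drug or comparator, with six biological replicates per group.

3. Filtering. We will control the false discovery rate, then remove medium ingredients and changes attributable to the medium alone.

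4. Priority. Metabolites altered in either direction by the active drug, but not by the comparator, will rank first (Tukey test, p < 0.05).

5. Medium inspection. Each candidate's ion trace will be extracted from the raw medium files, including signals under the usual intensity threshold. That threshold removes weak but real peaks, so absence from the processed table will not exclude a candidate.

6. Activity. Candidates will be titrated onto fresh cells. Browning will be scored against vehicle and the drug as positive control, with viability measured at each concentration. An active compound will be reported as a mimic, since this test does not establish that the drug works through it.

The five testing slots will go first to drug-specific metabolites, including those depleted from the cells and those missing from the processed medium table.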